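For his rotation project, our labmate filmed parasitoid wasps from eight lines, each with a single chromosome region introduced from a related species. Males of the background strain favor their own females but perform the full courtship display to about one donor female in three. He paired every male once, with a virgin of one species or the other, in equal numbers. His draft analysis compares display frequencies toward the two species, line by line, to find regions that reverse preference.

The question for a reviewer is whether one region could have produced a visible change in these pairings. Where males virtually never display to the donor species, several cues may each be enough to stop them. A region affecting just one cue then goes unnoticed, and the screen needs a less strongly rejected partner, such as an F1 female. This background strain, however, displays to about a third of donor females. They are already the sometimes accepted, clearly disfavored target that a screen requires, so his films can answer the question.

He should finish the analysis as drafted. Each line gives a two-by-two table of female species against display or no display. He can test each with Fisher's exact test, adjust the eight P values by Holm's procedure, and report the donor proportion minus the own-species proportion with a confidence interval. A significantly positive value marks a candidate for retesting. Because each comparison stays inside one line, generally listless males will not be mistaken for males with reversed preference. No additional type of female is needed.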